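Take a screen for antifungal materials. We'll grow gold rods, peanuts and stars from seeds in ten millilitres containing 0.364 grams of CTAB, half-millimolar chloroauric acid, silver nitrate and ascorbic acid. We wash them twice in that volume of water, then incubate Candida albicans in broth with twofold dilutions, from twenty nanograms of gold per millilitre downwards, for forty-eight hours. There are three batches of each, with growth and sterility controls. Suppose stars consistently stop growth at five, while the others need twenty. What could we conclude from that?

My first thought is CTAB, which kills Candida by itself and could carry over differently with each shape, so I need to see how much reaches the wells. The synthesis contains 36.4 mg/mL of CTAB and about 100 µg/mL of gold. Reaching 20 ng/mL of gold means a roughly 5,000-fold dilution, which would leave about 7 µg/mL of CTAB without washing. That would matter, since inhibition takes roughly a few micrograms per millilitre.

But if each wash leaves a generous 5% of the liquid behind, two washes cut that 400-fold, to roughly 0.02 µg/mL in the top well and 0.005 µg/mL at the stars' endpoint. The bound coating survives washing, yet even a coat weighing as much as the gold would add only another 0.005 µg/mL there. I am around a hundredfold or more short of an active concentration, so CTAB carryover is an unlikely explanation, provided it stays dissolved during the spins.

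I also wonder about silver. Its amount isn't given, but at a typical fifth of the gold's molarity or less, complete retention and release would supply only about 0.5 ng/mL at the stars' endpoint. That is well below what I would expect to stop Candida in broth.

I would conclude that the stars inhibit growth at about a fourfold lower gold concentration than the rods or peanuts, with an MIC of 5 versus 20 ng/mL under these conditions, and that the activity most likely belongs to the particles. That is exceptional potency, so I would report it against gold measured after washing. The comparison doesn't tell me whether the advantage comes from sharp tips or more coated surface per unit mass, and I would need to plate out the clear wells before calling the effect fungicidal.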